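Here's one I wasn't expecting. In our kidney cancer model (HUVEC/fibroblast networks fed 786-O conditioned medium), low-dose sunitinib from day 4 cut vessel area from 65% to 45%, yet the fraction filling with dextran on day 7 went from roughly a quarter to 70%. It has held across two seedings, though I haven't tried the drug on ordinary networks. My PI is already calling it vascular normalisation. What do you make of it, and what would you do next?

The effect sounds real, and my best bet is that sunitinib is offsetting a VEGF overdose. 786-O cells lack functional VHL and secrete plenty of VEGF, and 65% coverage suggests vessels fusing into sheets and sacs. Restraining that would give narrower, better connected tubes. This fits normalisation, but dosing from day 4 may simply prevent malformation, or improve any overgrown network. For now, I'd call it improved perfusion.

I'd take the next steps in this order:

1. Run ordinary and conditioned networks with vehicle or sunitinib, matching base medium and supplements, across three seedings. A benefit confined to conditioned networks supports your PI. If both improve, your baseline is probably overgrown, so reduce the HUVEC density or compare withdrawing added VEGF and FGF after 24 hours with keeping them in.

2. Add arms with less conditioned medium, and one with bevacizumab. At half the feed or more, conditioned medium can keep vessels widening until perfusion is unreliable. The limit for 786-O may differ, so try one third and one sixth, or lower if you're already there, looking for abnormal vessels that still perfuse. If dilution mimics the drug, you are correcting excess stimulus, and if bevacizumab does, VEGF is the driver. If only sunitinib works, consider PDGFR inhibition in the fibroblasts.

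3. Test reversal. Let networks perfuse first, add conditioned medium until they are measurably abnormal, then treat for 48 to 72 hours while continuing that medium. Recovery in the same chips is much stronger evidence than prevention.

4. Measure barrier function, since filling only shows that a route is open. Use 70 kDa dextran permeability at a fixed pressure head, then stain for VE-cadherin and collagen IV. Normalised vessels should leak less and have more continuous junctions and basement membrane.

5. Try doses from tenfold below to tenfold above yours. Normalisation predicts a window, with perfusion rising and then falling as vessels are pruned.

Before seeding anything, go back to your images and measure diameters and openings into the side channels. If the untreated networks are merely sealed at the gel edge, the difference could be dextran access, and lining the channels with HUVECs should narrow the gap.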